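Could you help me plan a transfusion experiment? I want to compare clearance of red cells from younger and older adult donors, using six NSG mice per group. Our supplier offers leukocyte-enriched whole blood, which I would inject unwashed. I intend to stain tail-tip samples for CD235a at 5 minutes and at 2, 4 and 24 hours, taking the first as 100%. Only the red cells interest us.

The most useful change is to order leukoreduced packed red cells. With your intended product, frequencies can exceed the 5-minute value over the next 2–4 hours, making survival look greater than 100%. Whether cells re-enter the circulation or are initially undercounted is unresolved. Packed cells decline without that rebound, and you don't need the platelets or leukocytes.

1. Inject a workable dose of 7.58 × 10^8 cells in 200 µl. Match it carefully between groups, since halving it can lower early frequencies more than fourfold.
2. Take the baseline at exactly 2 minutes, near the peak, and keep your planned bleeds. By 5 minutes, human cells have already been selectively lost, some to liver and lung.
3. In case donors differ in that initial loss, add 20 µl of washed UBI-GFP mouse red cells per 200 µl of packed cells. A drop in the human-to-tracer ratio from syringe to bleed shows selective loss, though it isn't an established measure of absolute recovery.
4. Divide later frequencies by the baseline, call the result relative survival, and compare the age groups on both raw and relative curves.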